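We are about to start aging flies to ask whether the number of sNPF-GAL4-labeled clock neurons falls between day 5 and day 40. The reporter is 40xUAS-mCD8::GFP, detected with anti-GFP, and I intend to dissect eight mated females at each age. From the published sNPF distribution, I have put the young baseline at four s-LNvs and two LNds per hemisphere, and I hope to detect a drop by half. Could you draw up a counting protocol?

Setting the baseline from the published distribution is customary, but it treats the driver as a faithful copy of the gene, and sNPF-GAL4 mostly stays below detection in these cells. Despite the strong reporter and antibody, your young females will probably show about zero of either class. In males, allow for less than 0.5 of each per hemisphere. You cannot measure a halving from zero, so settle the baseline before aging anything.

First, dissect a handful of young flies of each sex, unless you already have counts for this exact driver, reporter and sex. My forecast draws on scant data from one line. Occasional female cells are possible, and your insertion may differ.

Second, fix at about ZT20 and add Timeless and PDF antibodies. Use those channels to locate the s-LNvs and LNds, then call each cell GFP-positive or negative. Labeled mushroom bodies will reassure you that the genotype and staining are sound.

Third, work out the positives per hemisphere, r, and the countable fraction of hemispheres, f, keeping sexes and classes apart. The number of brains needed for k positives is roughly k/(2rf). As an illustration, with r at 0.2 and f at 0.9, a baseline of 36 positive cells would require 100 young brains, before you even consider the old group.

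Fourth, decide whether to continue. If r is around zero, I recommend trying another driver, perhaps a knock-in, and piloting that too. If you keep this line, change the aim to bounding how often it labels. No positives among n brains gives a 95% upper limit of 1 − 0.05^(1/n), so eight negative females would still be compatible with labeling in 31% of brains.

Finally, record animals, hemispheres, identified cells and positive cells separately. An old fly without GFP in these neurons has not necessarily lost either the cells or their sNPF.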